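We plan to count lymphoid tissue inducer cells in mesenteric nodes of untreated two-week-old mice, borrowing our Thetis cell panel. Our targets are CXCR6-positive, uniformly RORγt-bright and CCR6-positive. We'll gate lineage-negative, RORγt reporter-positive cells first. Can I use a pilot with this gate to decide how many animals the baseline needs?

Your estimate will inherit any bias from that first compulsory marker. A cutoff causes trouble when some real targets lie beneath it, and replication cannot restore them. In these same nodes, a reporter gate misses about 40–50% of subset I Thetis cells, which make very little RORγt. Fate mapping mostly fails to recover them, so they are counted as lineage-negative, CXCR6−, MHCII-high, NCAM1+ cells regardless of RORγt.

That loss requires a dim fraction, however, and your inducer cells are bright throughout. The boundary falls below the population you want. Run the pilot with the reporter gate as planned, and calculate animal numbers from its variation and the precision you need.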